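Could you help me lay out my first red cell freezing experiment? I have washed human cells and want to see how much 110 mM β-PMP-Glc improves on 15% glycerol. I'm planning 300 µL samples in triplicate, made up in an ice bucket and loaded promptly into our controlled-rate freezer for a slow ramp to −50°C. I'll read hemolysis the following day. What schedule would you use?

Red cells need a few warm minutes with β-PMP-Glc before it will protect them in this kind of freeze. Going promptly from your ice bucket to the freezer would leave only around 20% intact, so you would probably write off a useful compound. After 5–10 minutes at room temperature, you can expect around 50%, while plain glycerol saves roughly a third.

Bring your cells and solutions to room temperature, and have the freezer ready before you mix anything. Combine to final concentrations of 15% glycerol and 110 mM additive, and start the clock. Aim for seven minutes, treating the glycerol controls identically. If you can't mix and load everything on that schedule, stagger smaller matched sets. Don't leave them out while you do something else, because a half-hour wait costs survival.

Next, nucleate at −5°C, hold five minutes, ramp at 1°C/min to −50°C and move the tubes to −80°C. Tomorrow, thaw at 37°C, take survival as 100 minus percent hemolysis, and compare each treated set with its own controls.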